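"New formulation, bigger particles, so the chemistry did it." That reading can fail if the polymer batches were made on different stirrers. Models set to the same speed can yield different sizes, possibly through plate design or motor behaviour, while replicates on each machine match beautifully.

Immunologists face something similar. A new vaccine's rabbit antibodies may look weaker than stored antibodies against the old one, even when assayed side by side. Yet cohorts receiving an identical vaccine can differ too, and we don't know why. Both comparisons mistake variation between setups for an effect.

Here is our problem.

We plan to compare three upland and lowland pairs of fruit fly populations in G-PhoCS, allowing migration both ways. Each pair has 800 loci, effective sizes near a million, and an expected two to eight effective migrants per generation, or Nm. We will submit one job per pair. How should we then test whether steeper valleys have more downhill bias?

Each condition gets its own single run, so anything peculiar to that run will masquerade as a property of the condition. Valleys are our formulations or vaccines, and chains are our stirrers or cohorts. With intervals that are too tight, we could build an ecological story from computational accidents.

And above about Nm = 1, G-PhoCS can indeed return different magnitudes and opposite directions from the same data, probably because so much interbreeding erases the directional record. Sharing a stirrer or cohort helps those experiments, but sharing a seed won't help ours.

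Postpone the test. Run at least three independently seeded chains per pair, keeping any that disagree separate. Then simulate matching data and ask whether one-way flow is recovered and symmetric flow stays symmetric. Compare downhill bias only if both checks hold. Otherwise, report each pair above the threshold as having high gene flow, direction unresolved.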